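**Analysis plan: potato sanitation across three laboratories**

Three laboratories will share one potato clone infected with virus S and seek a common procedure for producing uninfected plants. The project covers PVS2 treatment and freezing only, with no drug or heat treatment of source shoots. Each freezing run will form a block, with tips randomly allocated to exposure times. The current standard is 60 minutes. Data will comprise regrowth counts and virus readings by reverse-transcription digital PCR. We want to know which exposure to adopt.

**Outcome.** We will judge each exposure by confirmed clean plants divided by tips frozen. Ranking by regrowth would favor ordinary exposures, which are expected to leave virus S. Low regrowth will not be taken to indicate clearance either.

**Comparison.** Every block will include 60 and 135 minutes. Shortened exposure leaves plants infected, and limited evidence suggests that 90–120 minutes also fails. All tips will be frozen, because the long exposure does not clear the virus without freezing.

**Numbers.** At 135 minutes, we expect to lose at least 95% of tips and to find some regenerants still infected. We will provisionally assume one clean plant per 60 tips. That figure comes from very few plants, so each site will cut generously beyond what it implies.

**Procedure.**

1. Apical tips of 1 mm will spend 24 hours in 0.3 M sucrose, followed by 16 hours in 0.7 M.
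2. They will receive their assigned PVS2 exposure at 22°C and an hour in liquid nitrogen on foil.
3. They will be thawed in 1.2 M sucrose prewarmed to 40°C, remaining there for 20 minutes at room temperature.
4. An overnight hold on 0.6 M sucrose will precede transfer to recovery medium and a week of darkness.
5. Only organized shoots will be scored as regrowth.
6. Regenerants will be tested at three months, and negatives again after three greenhouse months. Digital PCR negatives will be confirmed by RT-qPCR.

**Reporting.** Tips, shoots and twice-negative plants will be tabulated by site, run and exposure. A zero in one small run will not establish failure, since it can easily arise by chance.

**Decision.** If 60 minutes yields clean plants, we will retain it. If only 135 minutes does, we will adopt that with much larger batches. If neither does, we will freeze more tips or seek to extend the project to ribavirin or heat pretreatment.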